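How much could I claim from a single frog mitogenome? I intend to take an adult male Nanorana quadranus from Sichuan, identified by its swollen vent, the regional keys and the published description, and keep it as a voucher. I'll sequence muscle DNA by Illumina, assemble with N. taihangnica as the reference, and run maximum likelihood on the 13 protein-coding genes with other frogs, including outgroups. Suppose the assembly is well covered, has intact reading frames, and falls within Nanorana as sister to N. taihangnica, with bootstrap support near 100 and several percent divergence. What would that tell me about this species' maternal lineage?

The claim depends on the sequence tracing back to the right animal, so start with the frog. Could it be a close relative? An adult male with a swollen vent, checked against keys and the description and collected within the expected range, is a well-supported identification. An error would require another local species to share that combination of characters. Several percent divergence also argues against its simply being a typical N. taihangnica, and the voucher allows re-examination. I consider misidentification unlikely.

From muscle into the library, mitochondrial DNA travels with nuclear DNA, including any old mitochondrial insertions. Those would have to outnumber the real molecules to take over the consensus. Muscle's high mitochondrial copy number, good coverage and intact reading frames make that implausible.

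During assembly, reads unlike the reference can be left behind, potentially pulling the result towards N. taihangnica. That mainly affects the variable, repetitive control region, which you drop when extracting the 13 genes. Coding reads several percent different are readily recruited, and the divergence itself shows that you haven't just recovered the reference. What reaches the tree is therefore this male's maternally inherited sequence. The nuclear history has been left out, and the bootstrap describes support from one linked locus.

You could reasonably conclude that the maternal lineage of N. quadranus, as represented by this Sichuan voucher, belongs within Nanorana and is distinct from, but most closely related to, that of N. taihangnica among the taxa sampled. An unsampled relative, such as N. kangxianensis if omitted, could be closer still. Range-wide variation, past introgression and the species tree would need more individuals and nuclear markers, but the mitochondrial placement stands as a sound result.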